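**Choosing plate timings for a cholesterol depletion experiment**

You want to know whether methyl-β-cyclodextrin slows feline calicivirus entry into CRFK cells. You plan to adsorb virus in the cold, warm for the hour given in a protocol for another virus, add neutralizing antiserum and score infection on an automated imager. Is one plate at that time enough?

**Risk.** An hour could be much too early or too late. Most bound infectious human metapneumovirus is past antiserum blockade within 10 minutes in BEAS-2B cells. One human astrovirus in Caco-2 cells needs about one or two hours to reach halfway, depending on the antibody. Your combination needs its own measurement.

**Procedure.** Warm vehicle-treated cells for 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes. At each time, divide infection with antiserum by infection in a paired well without it.

- If substantial infection survives at zero, use stronger or different antiserum, or eliminate accidental warming, and rerun.
- If the five-minute ratio exceeds one half, add shorter times.
- If the final ratio is under one half or still increasing, extend the series.

**Interpretation.** Interpolate the halfway point between warmed samples and call it an escape time. Verify any fold change caused by cyclodextrin in an entry assay that uses no antibody.

**Action.** Schedule the depletion plate at your measured midpoint, with the same antiserum treatment for depleted and control cells.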